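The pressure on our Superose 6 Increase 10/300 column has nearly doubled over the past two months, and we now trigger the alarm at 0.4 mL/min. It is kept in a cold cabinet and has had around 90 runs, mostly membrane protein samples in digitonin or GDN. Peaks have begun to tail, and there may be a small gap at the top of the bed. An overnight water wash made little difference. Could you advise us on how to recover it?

The likeliest cause is precipitated digitonin, lipid and protein clogging the top filter, with some bed compression explaining the gap and tailing. First run the system without the column to exclude a blocked inline filter or tubing.

Let the column reach room temperature and replace the top filter. At 0.1 to 0.2 mL/min, with the detector bypassed, wash with 25 mL of water, 25 mL of 0.5 M NaOH and 50 mL of water, then buffer until the pH is normal. Reversed flow helps carry debris out of the top. Stay within the column's pressure limit, and don't leave it in NaOH.

If pressure remains high, try 25 mL of 30% isopropanol for lipid and detergent, running slowly with water before and after. For stubborn protein, use 1 mg/mL pepsin in 0.1 M acetic acid and 0.5 M NaCl overnight, then repeat the NaOH wash.

Lower the adapter onto the bed to close any gap, inject 100 µL of 2% acetone, and compare plate count and symmetry with the specification. If tailing persists or the bed is cracked, replace the column.

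To prevent a repeat, chill digitonin buffers overnight before filtering, spin samples at 100,000 g for 15 minutes, and clean every 10 to 20 runs. Always flush detergent out before storage.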